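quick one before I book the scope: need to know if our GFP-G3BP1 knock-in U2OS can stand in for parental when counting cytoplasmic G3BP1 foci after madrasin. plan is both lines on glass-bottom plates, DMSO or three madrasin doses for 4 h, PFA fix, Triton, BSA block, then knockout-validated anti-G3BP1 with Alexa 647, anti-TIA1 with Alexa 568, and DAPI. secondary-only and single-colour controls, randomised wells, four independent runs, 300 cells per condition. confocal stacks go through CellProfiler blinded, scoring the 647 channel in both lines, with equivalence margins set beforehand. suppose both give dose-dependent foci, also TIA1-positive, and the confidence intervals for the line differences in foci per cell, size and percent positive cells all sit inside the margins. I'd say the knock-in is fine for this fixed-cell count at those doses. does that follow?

What we need from the knock-in is narrow: the same fixed-cell foci measurements as parental after four hours of madrasin. So let's look for anything that could make two different lines appear alike.

The obvious trap would be counting GFP in one line and antibody staining in the other, since brightness and background would differ. You score the same antibody in the 647 channel in both, so that falls away. GFP is spectrally far from that channel, and the single-colour controls cover leakage from Alexa 568. Knockout validation and the secondary-only control address whether the signal really is G3BP1.

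Could the tag change expression, epitope access or the tendency to condense? It could, but any effect that matters here should shift the count, size or fraction of positive cells, which are exactly what we compare. Weaker staining might conceivably offset greater condensation, but it would have to do so across three measures and several doses. Even then, the lines would still give the same readout under this protocol. Fixation might also alter small foci, but fixed cells are the intended use.

We could also get empty agreement if neither line responded, or if both sat at a ceiling throughout. Dose-dependent foci argue against both possibilities. TIA1 staining makes aggregates peculiar to the fusion protein unlikely, and your claim does not depend on proving that these are canonical stress granules or that they arise through splicing inhibition. Finally, confidence intervals inside preset margins provide positive evidence of similarity, so you aren't leaning on a failure to detect a difference.

Yes, I'm fairly confident it follows, and I would book the scope and go ahead as planned. With those results, the risk of a meaningful difference between the lines is low for this antibody-based count at these doses and this time point. Live GFP counting and granule dynamics would be separate questions, and your conclusion as worded already stays clear of them.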